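It is tempting to blame a failed transformation when no tagged colonies grow. Yet in yeast relying on a weakened Dbf2 kinase, adding a tag for inducible degradation is itself lethal, without any induction. It probably lowers activity below what survival requires. The general point is that a tag can have effects while supposedly doing nothing.

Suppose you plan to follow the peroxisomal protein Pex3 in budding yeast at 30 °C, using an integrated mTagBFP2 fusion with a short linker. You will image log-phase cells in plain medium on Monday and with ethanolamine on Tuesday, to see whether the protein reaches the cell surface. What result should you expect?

This plan also assumes a passive tag, although attachments can disturb old contacts or make new ones. Pex3 takes the kinase's place, and the fluorophore that of the degradation tag. The likeness stops there, because these cells may grow perfectly well.

Expect puncta, possibly with a surface ring on either day. Many mTagBFP2 fusions produce spurious plasma membrane signal that varies between experiments, for no known reason. A Tuesday ring would mimic recruitment, and a Monday ring would mimic removal. Before concluding either, do the following.

1. Substitute GFP for mTagBFP2, retaining the promoter, linker, terminus and copy number.
2. Image both strains in both media together, on at least three days.
3. Calculate the fraction of cells with rings separately for each day.
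4. Report relocalization only if GFP reproducibly shows it too, and label a blue-only ring a probable tag artifact.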